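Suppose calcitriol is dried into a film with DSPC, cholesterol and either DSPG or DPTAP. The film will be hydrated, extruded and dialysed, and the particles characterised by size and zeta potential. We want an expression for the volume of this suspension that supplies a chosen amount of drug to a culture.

Let C₀ be the calcitriol concentration before extrusion and C the concentration after dialysis. The retained fraction is f = C/C₀. For a desired amount D, pipetting D/C₀ delivers C × D/C₀ = fD.

For these DSPC liposomes, f is about 0.02, giving a fiftyfold shortfall. With DOPC instead, f is about 0.6. Size and zeta potential change little, so neither reveals f.

The correct volume is V = D/C, which DOPC makes about thirtyfold smaller. Therefore formulate with DOPC, measure C chromatographically in every batch, and add D/C.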